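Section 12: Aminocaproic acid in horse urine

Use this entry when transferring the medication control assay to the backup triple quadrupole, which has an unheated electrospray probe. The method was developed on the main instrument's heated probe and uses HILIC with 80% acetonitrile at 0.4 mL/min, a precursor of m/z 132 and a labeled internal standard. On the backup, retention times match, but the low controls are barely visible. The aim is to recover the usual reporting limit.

The important detail is that a fast, acetonitrile-rich stream now enters a probe with no heating. A small polar amine can emerge from such a spray mostly as [M+ACN+H]⁺, here m/z 173, probably in part through incomplete desolvation. Opening up the nebulizer to compensate can yield more ions overall and still extinguish m/z 132.

1. Record full scans across the chromatographic peak of a standard at the method's flow and composition. The existing transitions are blind to m/z 173, and flow injection can misrepresent the balance.

2. Measure both ions at nebulizing flows of 1, 2 and 3 L/min and LC flows of 0.1, 0.2 and 0.4 mL/min. Absolute intensities reveal whether signal has been lost or merely relocated.

3. Increase drying gas and desolvation line temperature, and switch to 173 if it still dominates. The adduct can survive harsh drying, so measuring it may be severalfold more sensitive. Where 132 is mandatory, lower both flows instead. Avoid a large cut in acetonitrile, which ruins retention.

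4. Pick a quantifier and a qualifier from the analyte's own fragments. Many background adducts can shed solvent, making 173 → 132 less selective.

5. Acquire the internal standard as its adduct and calibrate by area ratio. It can only correct for changing adduct yield if it is measured in the same form.

6. Save and lock the source settings, because later adjustments will alter the split between ions.

7. Compare slopes, matrix factors and positive urine results for both precursors wherever possible. Disagreement may expose an interference.

8. Include the reporting limit in the calibration, and verify accuracy within ±20% and CV at most 20% there. Good high controls do not establish performance at trace levels.

Experience with this effect is limited to a related drug on one instrument model. Retain 132 if it proves better in urine.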